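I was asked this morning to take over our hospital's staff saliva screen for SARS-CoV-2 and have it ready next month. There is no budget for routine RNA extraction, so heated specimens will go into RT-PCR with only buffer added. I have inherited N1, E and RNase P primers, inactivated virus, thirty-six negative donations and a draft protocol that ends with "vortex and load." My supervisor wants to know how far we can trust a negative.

That last instruction is the first thing I'll change. Vortexing sounds sensible for something as lumpy as saliva, but nothing here removes the particles. They are probably inhibitory, and stirring them up could add enough cycles to hide a real positive.

My version will keep 95 °C for 30 minutes, followed by cooling with lids closed and an equal volume of 2× TBE-Tween. That is the last moment anyone mixes. The rack then sits upright at room temperature, with a timer set for at least five minutes. I'll draw 5 µL from high in the liquid into 15 µL of master mix. I must warn everyone against flicking tubes between duplicates, and a bumped tube has to settle again. I won't swap in a quick spin without testing it.

Will this work with our reagents? The evidence is just spiked saliva with SYBR Green, and other labs' experience is uneven, so I need my own comparison. I'll set our cutoff from a standard curve and detection limit, and try both viral primer sets in saliva, since E could work on clean RNA and fail here. Each donation gets about a million genome copies per mL before heating. Pooling would conceal the difficult donors, so they stay separate. I'll run replicates mixed and settled, count detections, and subtract expected Ct from observed Ct. Two raised to that difference is my apparent fold loss, assuming full efficiency.

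As for my supervisor's question, I expect some misses regardless. Viral signal can vanish from a settled specimen whose RNase P is perfectly normal, and I won't spot it by eye. Spiking a separate aliquot is the more direct check. I can't depend on diluting or reheating, so I'll ask for a small reserve of extraction kits and swabs for failed spikes and for negatives in people we suspect are infected.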